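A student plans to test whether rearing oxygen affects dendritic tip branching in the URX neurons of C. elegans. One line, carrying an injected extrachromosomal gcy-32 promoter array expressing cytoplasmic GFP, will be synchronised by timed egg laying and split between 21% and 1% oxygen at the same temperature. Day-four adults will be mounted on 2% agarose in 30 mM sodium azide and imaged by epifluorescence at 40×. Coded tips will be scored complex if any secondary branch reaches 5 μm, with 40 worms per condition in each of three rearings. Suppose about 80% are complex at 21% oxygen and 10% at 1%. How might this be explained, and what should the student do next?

URX is tonically active in high oxygen, so there is a natural route from rearing conditions to dendrite shape. Before accepting it, I would ask whether the branches could simply be harder to see at 1% oxygen, since GFP needs oxygen to mature and promoter activity could change. To turn 80% into 10%, dimming would have to hide most 5 μm branches. GFP generally matures adequately at 1%, has days to accumulate, and meets air during mounting, so that is unlikely. Array mosaicism adds variation, but the same line supplies both groups. Comparing dendritic shaft brightness in the existing images would confirm adequate labelling.

Low oxygen could also slow development, making the worms effectively younger. However, worms grow and reproduce at 1%, and a modest delay is unlikely to explain such a large gap in day-four adults. Counting age from L4 takes care of most of it. Azide can cause beading with prolonged exposure, but both groups receive it, and brief mounting should not create long branches in just one.

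The likeliest explanation is that sustained oxygen sensing drives branch elaboration, through GCY-35/GCY-36, cGMP-gated TAX-2/TAX-4 channels and calcium entry. The student should next score gcy-35 and tax-4 mutants at 21%, expecting simple tips, and test rescue in URX, checking that the reporter remains bright in the mutants. That would separate sensory activity from general effects of hypoxia. An age series and reciprocal oxygen shifts in adults would then show whether activity is needed to grow the branches, maintain them, or both.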